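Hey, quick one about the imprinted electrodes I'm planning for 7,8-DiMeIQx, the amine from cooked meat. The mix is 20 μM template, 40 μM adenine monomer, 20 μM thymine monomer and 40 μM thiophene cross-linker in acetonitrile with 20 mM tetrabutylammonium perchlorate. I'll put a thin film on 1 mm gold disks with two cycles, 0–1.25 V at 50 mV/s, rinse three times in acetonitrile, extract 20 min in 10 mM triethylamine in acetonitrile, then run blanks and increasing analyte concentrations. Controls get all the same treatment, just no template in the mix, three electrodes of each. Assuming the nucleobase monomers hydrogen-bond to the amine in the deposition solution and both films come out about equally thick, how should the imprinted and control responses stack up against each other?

I'll follow the film through its preparation. Acetonitrile and tetrabutylammonium perchlorate compete only weakly for hydrogen bonds, so the assumed complexes should persist as the thiophenes couple on the gold. Could the sweep also oxidise the template? It is an aromatic amine, but its electron-poor quinoxaline ring makes oxidation harder, and two cycles spend only about twelve seconds above 1.1 V. Some loss is possible, depending on the reference electrode, but erasing the imprint would require most of the template being entrapped to react. I have no good reason to expect that.

Next I wonder whether twenty minutes empties the cavities. Two cycles with such dilute monomers should give a film roughly tens of nanometres thick at most. Even taking 50 nm and a sluggish diffusion coefficient of 10⁻¹³ cm²/s, I get an escape time of roughly four minutes. The rinses remove loose material, and triethylamine in vast excess competes for hydrogen bonds and keeps the template neutral. A few buried molecules may remain, costing some capacity, but most accessible sites would have to stay blocked to remove the contrast.

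What else does triethylamine do? It neutralises acid from polymerisation and can partly dedope the polythiophene, releasing perchlorate and shifting the electrical baseline. However, it is too weak a base in acetonitrile to deprotonate much thymine, and it shouldn't dismantle a cross-linked film. The controls get the same exposure, and the blanks establish each electrode's new baseline.

I therefore expect the imprinted electrodes to give a larger blank-corrected response and a steeper calibration slope than the controls. The controls should still respond somewhat, because they contain the same nucleobases and aromatic surfaces, just without template-organised cavities. The relative advantage should be clearest before those cavities saturate, and I'd use the slope ratio in that range as the apparent imprinting factor. The extraction is reasonable as planned.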